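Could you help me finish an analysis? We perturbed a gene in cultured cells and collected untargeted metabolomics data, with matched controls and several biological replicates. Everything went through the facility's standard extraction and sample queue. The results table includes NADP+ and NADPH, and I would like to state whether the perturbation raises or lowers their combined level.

Most people would sum the two signals and run a t-test. That can give a convincing change in the wrong direction, probably because these fragile cofactors survive differently in chemically different extracts. Replicates simply repeat such bias. Its frequency is not established, so I would check as follows.

First, see whether NADP precursors, pentose phosphate intermediates and NADP-dependent products contradict the apparent change. Even if they fit, grow about five new cultures per condition, with parallel protein wells.

Aspirate and immediately quench in cold acetonitrile:methanol:water (40:40:20) containing 0.1 M formic acid. Allow about three minutes on ice, then protect NADPH by neutralizing with roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Spin cold and run targeted LC-MS the same day, calibrating each form freshly, preferably with labeled internal standards.

Extract spare wells from each condition with solvent spiked with one form at a time. Check interconversion and recovery, calculated as (spiked − unspiked) / added. If recovery differs far less than the effect, take your direction from summed moles per unit protein, and disclose any conflict with the screen.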